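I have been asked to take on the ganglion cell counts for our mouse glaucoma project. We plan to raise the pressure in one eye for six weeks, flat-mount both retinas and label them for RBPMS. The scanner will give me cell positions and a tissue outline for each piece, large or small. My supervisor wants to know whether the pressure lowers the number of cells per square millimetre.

Each density comes from whatever tissue survives dissection and mounting. In rats, ganglion cells thin out peripherally, so a mount with less periphery reads denser with no biological change. The benefit of correcting for this is unproven in mouse glaucoma, but matching coverage is my starting point. I'll mark the superior pole, then check mount areas and rims by group. If coverage differs, I'll align the maps on the optic disc, close the relief cuts and compare density over the area present in every mount, with whole-mount density reported alongside.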